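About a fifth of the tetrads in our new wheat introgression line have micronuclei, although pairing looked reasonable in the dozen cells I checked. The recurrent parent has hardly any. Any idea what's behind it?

My best bet is that the introgressed chromosome sometimes fails to pair or form a chiasma, then lags and is left out of the nuclei. A dozen cells can't exclude that, since a pair of univalents is easy to overlook among twenty bivalents. In order of likelihood, I'd consider these causes:

1. The introgression is heterozygous, or the plant is monosomic for an added or substituted chromosome. You would see univalents at metaphase I, often at the edge of the plate. Self the plant and select homozygous, balanced progeny with markers and root-tip counts.

2. The segment is homozygous, but chiasmata are reduced or background chromosomes are unstable. Look for extra rod bivalents and occasional univalents. Backcross once or twice more and select stable plants. If the pedigree includes ph1b, check that Ph1 has been restored.

3. There is a heterozygous rearrangement. Translocations give multivalents, while paracentric inversions give an anaphase bridge and fragment despite decent pairing. Making the line homozygous usually settles either.

4. The donor contributed a gametocidal gene, which is mainly a concern with Aegilops. These typically cause breakage at the pollen mitoses and semisterility in heterozygotes, so pursue this only if seed set is also poor.

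The quickest test is to score about 50 metaphase I and 50 anaphase I cells from each of three plants, with the recurrent parent grown and sampled alongside to exclude heat or drought. The three anthers of a floret are nearly synchronous, so stage one and keep the other two. Whole laggards point to the first two causes, and bridges with fragments point to an inversion.

If that leaves doubt and the donor is distinct enough, run GISH on tetrads. Mostly donor-labelled micronuclei implicate the introgression itself, whereas unlabelled ones suggest wider instability. Meanwhile, bag the spikes, harvest plants separately and marker-check the progeny, because the segment may be getting lost. If it stays unstable, look for a recombinant with a shorter segment.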